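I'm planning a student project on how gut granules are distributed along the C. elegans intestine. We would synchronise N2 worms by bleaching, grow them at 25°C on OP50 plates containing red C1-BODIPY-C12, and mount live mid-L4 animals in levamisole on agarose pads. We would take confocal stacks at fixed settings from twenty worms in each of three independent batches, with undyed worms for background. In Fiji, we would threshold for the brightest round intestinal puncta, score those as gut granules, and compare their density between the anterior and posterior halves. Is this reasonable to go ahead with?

The main question is whether a fatty acid dye will pick out gut granules, since BODIPY-C12 is usually chosen to show fat. In live, dye-fed worms, the route of delivery works in your favour. Ingested dye tends to concentrate strongly in the lysosome-related gut granules, while lipid droplets generally label more weakly. Scoring the brightest puncta would be a poor way to measure fat stores, but it suits your purpose. I am fairly confident of that for well-fed N2, though I would be less so for fixed animals or mutants with altered granules.

Autofluorescence is unlikely to mislead you, because it is strongest at shorter wavelengths and your undyed worms will show how much reaches the red channel. Age-related changes and crowding by embryos are also avoided at mid-L4. Worms develop quickly at 25°C, but that only affects when you collect them, and levamisole should keep them still enough for stacks without the damage that fixation would cause.

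The risk that bears most directly on your comparison is uneven brightness. Dye uptake may vary along the gut, and granules lying deep or behind the gonad will look dimmer, so a fixed threshold could miss some. However, an L4 is thin, and growth on dyed food gives the whole intestine prolonged exposure, so I would expect most granules to stay well above background. Some faint ones will be lost and a few bright droplets included, but probably too few to create a substantial gradient. The wider anterior intestine would inflate raw counts, which comparing density addresses, and each worm supplies its own paired comparison across three independent batches.

Yes, go ahead as planned, taking density as puncta per intestinal volume in each half of each worm. I see no need for an extra stain or marker strain.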